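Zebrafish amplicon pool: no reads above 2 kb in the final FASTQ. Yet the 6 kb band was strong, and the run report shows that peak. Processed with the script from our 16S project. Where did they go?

Almost certainly the 16S script discarded them. These pipelines usually keep only reads of roughly 1 to 2 kb, and the run report shows that your 6 kb product was sequenced.

Look for a maximum length setting, such as --maxlength in chopper or NanoFilt, or -M in cutadapt. Raise it to about 8 kb, check that the minimum suits your shortest amplicon, and rerun from the original fastq_pass files into a new folder. Replace any 16S primers and reference database too, since those steps can also drop your reads.

If the long reads are still missing, run seqkit stats on the input and each intermediate file to see where the maximum length falls. Failing that, skip the script and map the demultiplexed reads to your expected amplicons with minimap2.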